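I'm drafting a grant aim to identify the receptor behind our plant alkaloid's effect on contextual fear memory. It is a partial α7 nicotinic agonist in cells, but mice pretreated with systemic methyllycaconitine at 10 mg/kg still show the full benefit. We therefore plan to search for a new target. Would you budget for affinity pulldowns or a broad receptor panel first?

Budget first for a decisive α7 experiment. Your pretreatment may have occupied only about one brain α7 receptor in six, so the known target could still explain everything.

1. Give separate mice vehicle, methyllycaconitine or NS-6740 (10 mg/kg subcutaneously), with your conditioning timing. Occupancy data are sparse and labs disagree, so you need your own.
2. Measure specific α7 radioligand binding in forebrain, taking 1 − treated/vehicle as occupancy.
3. Repeat conditioning with whichever blocker approaches saturation, probably NS-6740, including blocker-alone and known-agonist groups.

Make the target search conditional on the benefit surviving verified blockade.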